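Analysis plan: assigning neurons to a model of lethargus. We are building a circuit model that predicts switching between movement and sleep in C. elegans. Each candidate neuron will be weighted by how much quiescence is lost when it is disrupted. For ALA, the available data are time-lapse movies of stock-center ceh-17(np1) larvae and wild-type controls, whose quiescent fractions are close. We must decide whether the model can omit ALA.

No weight will be assigned from these fractions. The np1 stock contains fln-2(ot611), and either this allele or another variant suppresses its quiescence deficit. A weight near zero would build that suppression into every prediction.

First, we will type fln-2 by allele-specific PCR in mutants, controls and males, then backcross to verified wild type and recover np1 homozygotes lacking ot611.

Second, we will image wild type and both mutant lines under identical conditions. Model inputs will come from the outcrossed line, in which shorter sleep bouts and longer motion bouts are expected within a lethargus of normal length.

Third, we will fit the following mixed model:

sleep duration ~ preceding motion duration × strain + (1 | animal)

The interaction tests whether sleep still lengthens after prolonged movement. That coupling is impaired in both mutant backgrounds, so a circuit fitted to totals would miss it.

Finally, because SIA neurons also express ceh-17, any weight given to ALA will remain provisional until supported by ALA-specific ablation or activation. ALA stays in the model in the meantime.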